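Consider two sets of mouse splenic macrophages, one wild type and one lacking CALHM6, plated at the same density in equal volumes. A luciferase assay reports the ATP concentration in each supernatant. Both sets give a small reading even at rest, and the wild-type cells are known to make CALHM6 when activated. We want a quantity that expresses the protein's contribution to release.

Let C be the ATP concentration, b the background release rate, N the amount of surface CALHM6, r the release rate per unit of it, and k the breakdown constant. A simple model is dC/dt = b + rN − kC.

Chelation works for CALHM1 by opening surface channels, which raises r. CALHM6 is probably intracellular until recruited, so N can be near zero however abundant the protein is. Brief calcium removal then adds nothing detectable.

A useful assay must raise N, reduce k and allow time for accumulation. We therefore activate with 50 µg/ml poly(I:C) and 100 ng/ml LPS, suppress breakdown with 1 mM ARL 67156 throughout, and wait three hours at 37°C in normal calcium-containing medium. Replacing the medium would reset C.

Stimulation can also change b, so both genotypes need inhibitor-only baselines. Assuming that change is shared, the contribution is:

(stimulated − baseline wild type) − (stimulated − baseline knockout).

Unequal lysis would break that assumption, so measure LDH. The recruitment model is unproven and the timing is not an established optimum, so check accumulation at several times.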